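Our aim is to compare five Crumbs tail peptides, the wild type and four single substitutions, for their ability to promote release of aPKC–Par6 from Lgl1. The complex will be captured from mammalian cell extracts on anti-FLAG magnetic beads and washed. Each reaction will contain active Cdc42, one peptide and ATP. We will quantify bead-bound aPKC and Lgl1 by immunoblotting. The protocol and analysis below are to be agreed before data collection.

Once isolated on beads, this complex mostly behaves as though its nucleotide pocket were empty. In cells, it probably holds ADP from its first phosphorylation, and Cdc42 and Crumbs appear to hasten that ADP's exit. An empty kinase skips the wait, so ATP alone should remove around 80% within a few minutes, even when cool. Strong and weak peptides would look alike. Restoring the ADP-bound state is therefore our essential step.

1. We will preload washed beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and bring them to 16 °C. Loading for 10–15 minutes and leaving ADP present are starting choices to verify.
2. We will first test ATP alone on loaded and unloaded beads. Loading should strongly suppress release, and wild-type regulators should restore it. If a rapid drop remains, we will load longer or raise ADP.
3. After taking time zero, we will add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then immediately 100 µM ATP. We will avoid long, warm regulator incubations, which dislodge complex without ATP.
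4. Reactions will stay at 16 °C. At 2.5, 5, 10 and 15 minutes, we will separate beads, wash once in Tris-buffered saline with 0.1% Tween-20 and add loading buffer.
5. We will normalize aPKC/Lgl1 to time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau. Initial rates, k(1 − P), or early slopes for slow curves, will be compared against ATP alone.
6. Controls will include regulators without ATP, each regulator singly with ATP, and AMP-PNP, which should not replace ATP because phosphorylation is required.

If every variant matches wild type, we will lower the peptide concentration in case it is saturating. Ranking variants this way is untested, and occupancy is inferred from limited kinetic evidence, so we will repeat step 2 for each preparation.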